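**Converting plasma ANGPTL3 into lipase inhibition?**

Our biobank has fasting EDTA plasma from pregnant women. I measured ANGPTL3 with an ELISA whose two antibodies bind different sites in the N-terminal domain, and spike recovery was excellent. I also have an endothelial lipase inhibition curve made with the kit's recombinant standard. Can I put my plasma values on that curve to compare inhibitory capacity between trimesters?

**Best answer:** Reading ELISA values off that curve treats all ANGPTL3 as active. Your standard is probably mostly inhibitory trimer, whereas most circulating ANGPTL3 appears to be inactive full-length monomer. Your kit counts both, probably overstating trimers more than twofold.

Use one monoclonal for both capture and detection, so a monomer's single epitope cannot give signal. Check selectivity on size-fractionated plasma: spiked wild-type trimer should raise the early peak, while monomeric L124A should barely register. Evidence comes from limited healthy serum, so measure the trimer share in each trimester. Compare trimer concentrations without claiming percentage inhibition.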